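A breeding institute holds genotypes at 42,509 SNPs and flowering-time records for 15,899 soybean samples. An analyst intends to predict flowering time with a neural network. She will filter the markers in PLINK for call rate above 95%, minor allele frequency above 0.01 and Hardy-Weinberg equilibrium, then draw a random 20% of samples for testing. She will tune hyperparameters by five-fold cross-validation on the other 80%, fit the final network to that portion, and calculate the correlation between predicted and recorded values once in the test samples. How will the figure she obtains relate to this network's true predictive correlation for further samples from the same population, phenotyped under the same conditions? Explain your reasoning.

Let's follow what the test samples can contribute to the model. They take part in marker filtering, but those filters never see flowering time, so leakage is negligible. Tuning stays within the training portion, and we score the test set once.

Next we might worry about close relatives falling on both sides of the split. That would flatter performance if our target were unrelated germplasm. Here we want further samples from the same population, which will have relatives in the training set just as the test samples do, so the random split matches the question.

The Hardy-Weinberg filter matters more. Soybean is largely self-pollinating, so good markers have far fewer heterozygotes than random mating predicts. With nearly 16,000 samples, a conventional threshold would probably discard nearly all of them. She should omit that filter and screen for excess heterozygosity instead. Otherwise she may have a poor network, or no useful markers to fit. However, any such damage affects test and future samples equally, so it wouldn't bias our assessment of the network she actually builds.

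Her figure should therefore be an essentially unbiased estimate of that network's true predictive correlation, about as likely to fall above as below it. With about 3,180 test samples, we can approximate the standard error as (1 − r²)/√3,180. That gives rough 95% margins of ±0.03 at a correlation of 0.5 and ±0.013 at 0.8.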